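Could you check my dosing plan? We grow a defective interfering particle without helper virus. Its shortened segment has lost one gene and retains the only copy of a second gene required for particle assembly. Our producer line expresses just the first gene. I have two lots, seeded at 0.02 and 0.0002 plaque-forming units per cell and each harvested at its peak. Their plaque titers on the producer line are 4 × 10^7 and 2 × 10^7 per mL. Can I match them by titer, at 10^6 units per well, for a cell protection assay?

A plaque titer tracks a segment only when plaque formation requires that segment. Trouble arises when the producer cells supply everything essential that the segment once encoded. Particles lacking it can then multiply, particularly at very low seeding where co-infection is rare, and they raise the titer without contributing interference.

Your shortened segment still carries the only copy of an assembly gene, and your cells do not provide that gene. A particle missing the segment cannot spread or form a plaque on its own. Such particles therefore cannot build up as an independent lineage, even in the lot seeded at 0.0002.

Go ahead and match by plaque titer. The volume is the desired dose divided by the titer, which gives 25 microliters of the first lot and 50 microliters of the second per well. Bring both to the same final volume with medium. Titrate them side by side in replicate, since plaque counts can vary by 40–50%, and include your usual untreated controls. The seeding difference does not call for remaking either lot.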